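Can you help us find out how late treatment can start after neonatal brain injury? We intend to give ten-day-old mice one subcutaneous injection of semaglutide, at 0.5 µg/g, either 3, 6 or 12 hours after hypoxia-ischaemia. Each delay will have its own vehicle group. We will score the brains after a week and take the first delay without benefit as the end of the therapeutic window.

Measure blood glucose in injured pups at each delay before you commit to a dose. Given immediately after injury, semaglutide can leave mouse pups hypoglycaemic into the following day, even by the subcutaneous route, and 0.5 µg/g can fail to protect at all. It is not yet known whether later dosing does the same, so you could mistake an unsuitable dose for a closed window.

Take readings 30 minutes, 2 hours and 24 hours after drug or vehicle. If the drug lowers them, first try the regimen that works for immediate treatment, a single intraperitoneal 0.25 µg/g with 2 mg/g glucose orally. Start glucose at injection, repeat as readings require, and verify that levels recover. If vehicle pups are just as low, review the surgery and suckling. If levels are normal but benefit is absent, consider other toxicity, exposure and power as well as the delay.

Match any glucose in the injured controls, and report deaths and survivors' scores for every arm. Then map the window with the checked dose, using immediate treatment at 0.25 µg/g plus glucose as your reference.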